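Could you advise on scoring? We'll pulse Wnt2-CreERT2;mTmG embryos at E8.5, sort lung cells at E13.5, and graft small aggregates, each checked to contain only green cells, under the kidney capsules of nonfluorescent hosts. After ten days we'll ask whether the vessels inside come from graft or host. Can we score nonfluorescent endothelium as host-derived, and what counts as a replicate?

Assigning origin from a missing label is risky whenever part of the source population escapes marking, since its output gets credited elsewhere. Similarly, mast cells that miss a plasmid keep secreting and mask its effect. In intact embryos this would matter: with your driver, mTmG can label over tenfold fewer cells than the dimmer R26R-EYFP at the same locus, so excluding a fate requires comparing reporters.

That error needs unmarked cells in the source, however, and your grafts contain none: every cell is green, and even an unrecombined stray would glow red. Recombination is permanent and inherited, so go ahead with mTmG. Score green endothelium as graft-derived and nonfluorescent endothelium as host-derived, and treat each independently sorted preparation as a replicate.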